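Read hastily, a run of low-value choices in a reward game suggests a curious player testing alternatives. But if the payoffs have recently switched, the player may just be repeating what used to work. An exploration score counts both, and so flatters the most habit-bound group.

Bone researchers face a related trap. A serum marker of bone removal can be elevated in mice whose removing cells are nearly useless, probably because an overgrown skeleton houses many more of them. In neither field would a larger sample correct the interpretation, since the unwanted contribution is systematic.

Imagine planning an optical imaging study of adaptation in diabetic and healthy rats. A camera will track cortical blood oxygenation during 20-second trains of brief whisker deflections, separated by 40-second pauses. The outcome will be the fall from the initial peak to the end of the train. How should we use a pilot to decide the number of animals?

The calculation would rest on a group difference that could have two sources. Adding subjects sharpens the estimate of their combined effect without telling them apart. Alongside adaptation, in the position of habit or cell number, stands the below-baseline swing that can follow each response. In human fMRI these undershoots accumulate, so groups that start alike and adapt alike can finish at different levels. Whether that happens in these rats needs checking, but if diabetes weakens the undershoot, a large study could confidently report an adaptation deficit that isn't there.

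Use the pilot to measure three things in every rat: the initial peak, the plateau and the offset after the train. Set their windows from both groups' pooled trace, and see whether higher plateaus accompany shallower offsets among healthy rats. Then choose the sample size for the plateau difference adjusted for peak and offset, allowing enough animals to compare subgroups whose offsets overlap.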